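A control antibody in a killing assay is meant to show what happens when immune cells can't engage it. Removing its sugars seems to achieve that. But give a high dose to sensitive natural killer cells from a donor, and targets die anyway, possibly through many feeble contacts or traces of intact antibody.

Now take a mouse whose gene is interrupted by an inserted cassette. One class of retinal cells is stunted and another looks fine, so you call the requirement selective. Delete the gene, and both suffer. The interrupted copy probably still works a little. Each time, we've mistaken less for none.

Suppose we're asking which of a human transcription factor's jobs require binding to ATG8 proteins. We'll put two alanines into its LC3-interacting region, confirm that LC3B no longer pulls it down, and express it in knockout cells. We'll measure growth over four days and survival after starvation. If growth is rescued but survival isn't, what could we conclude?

Ask yourselves what establishes our zero. We have one modest edit and one test, and partial damage tends to break demanding processes while sparing the rest. Our pull-down could reassure us as falsely as a binding test on that antibody. Growth could be our healthy-looking retinal cells. We'd announce that only survival needs ATG8, when both might.

You see, humans have six ATG8 paralogs, and a double-alanine mutant can lose LC3B while holding on to most of them and remaining functional. Neighbouring residues may supply the grip, though that's unproven and the evidence concerns one protein. So build a second mutant alongside it, deleting about ten residues across the core and its C-terminal flank, clear of folded domains and localization signals. Check abundance and DNA binding, and test both against all six paralogs. Only when a mutant binds every normal partner poorly should you read its rescue of growth as evidence of independence.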